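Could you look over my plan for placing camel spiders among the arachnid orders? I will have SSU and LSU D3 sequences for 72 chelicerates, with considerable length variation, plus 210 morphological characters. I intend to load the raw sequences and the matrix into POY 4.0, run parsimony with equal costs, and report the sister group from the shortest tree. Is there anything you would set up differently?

Yes, constrain the alignment first. With raw sequences, a different morphological matrix can change the implied alignment and erase a grouping of orders.

Align to secondary-structure templates and load the confident regions as prealigned, with gaps as a fifth state. Leave only ambiguous regions unaligned, each as its own fragment, keeping non-homologous helices apart. Retain equal costs and weight morphology at one. Together, these steps give faster molecular searches and greater stability across matrices, though better accuracy isn't established.

Run each data type alone to spot clades lost in combination, and report the sister group from the constrained combined tree.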